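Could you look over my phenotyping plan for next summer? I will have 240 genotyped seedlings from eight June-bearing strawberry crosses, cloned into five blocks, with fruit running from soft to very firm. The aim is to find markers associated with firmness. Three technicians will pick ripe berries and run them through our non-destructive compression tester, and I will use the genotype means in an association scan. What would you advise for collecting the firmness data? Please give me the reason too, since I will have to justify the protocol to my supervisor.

Have your technicians score skin and flesh firmness by hand, and map those scores as your primary traits, with compression readings as secondary.

In strawberry families with this much spread, trained assessors' scores reveal marker associations that a compression tester can miss altogether. The readings differ among genotypes and correlate positively with the scores, so they look sound, yet neither their heritability nor their predictive ability is high.

You can tell your supervisor that the advice rests on that observed gap, and that its cause is unknown. Nor is it established that different settings or extra berries would close it. The evidence is narrow in populations, seasons and instruments, so the plan includes a check.

1. Train all three technicians to two shared nine-point scales, with skin running from fragile to strong and flesh from soft to firm.
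2. Pick three ripe primary or secondary berries per plant, where available, in each of the five blocks.
3. On the day of picking, take the compression readings first, then score the same berries. Record the date and assessor, because people differ on skin scores even after training.
4. Fit a mixed model to each trait, testing date, assessor and block by likelihood ratio. Take the adjusted genotype means, weighted by replication, into the scan.
5. Calculate broad-sense heritability for each trait as H² = Vg/(Vg + Ve/r), where Vg is genotypic variance, Ve is residual variance and r is the number of replicates.
6. Make 100 random 80:20 training and test splits. For each trait, average the correlation between genomic predictions and held-out genotype means to get its predictive ability.

If both methods do poorly, examine your replication and the actual range of firmness. Otherwise, keep both hand scores primary unless the tester matches them on heritability and predictive ability.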